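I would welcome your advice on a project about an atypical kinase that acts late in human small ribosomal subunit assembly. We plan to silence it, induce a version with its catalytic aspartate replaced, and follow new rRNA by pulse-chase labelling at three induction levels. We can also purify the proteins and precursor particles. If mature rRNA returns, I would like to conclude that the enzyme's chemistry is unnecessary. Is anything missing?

You are missing a direct test of whether the mutant can split ATP once. A single cleavage with products left bound can go undetected in routine ATPase assays, yet one per particle may be all that assembly requires. Rescue alone therefore cannot carry your conclusion.

Begin with the purified proteins, adding a variant that cannot bind ATP as your background control. Mix each in excess with alpha-labelled ATP, with and without precursor particles. Take a time course, denature the aliquots, and measure all the ADP formed. Assay free phosphate in companion reactions.

If your mutant rises above background, the next thing to try is incubating stalled wild-type and mutant particles with buffer, ATP or non-hydrolysable AMP-PNP. Score mature rRNA as a fraction of mature plus precursor. An increase with AMP-PNP would count against a hydrolysis requirement for that step.

If only wild type rises above background, and the mutant rescues at native expression with the endogenous enzyme gone, make your claim. Otherwise, describe any rescue simply as the mutant supporting maturation.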